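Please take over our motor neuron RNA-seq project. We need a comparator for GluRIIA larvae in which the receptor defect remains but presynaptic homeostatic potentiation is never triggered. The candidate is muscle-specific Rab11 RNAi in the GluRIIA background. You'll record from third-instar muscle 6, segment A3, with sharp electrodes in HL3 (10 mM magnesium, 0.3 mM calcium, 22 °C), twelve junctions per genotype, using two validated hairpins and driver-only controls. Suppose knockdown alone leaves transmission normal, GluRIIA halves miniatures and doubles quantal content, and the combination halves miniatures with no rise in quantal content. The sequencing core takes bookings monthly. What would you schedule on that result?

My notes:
On that result I'd have two hairpins agreeing that quantal content fails to rise at 0.3 mM calcium. The sequencing needs something stronger, a motor neuron that never received the homeostatic signal during larval life. Between that signal and my recording lie terminal remodelling, calcium entry, vesicle fusion and the muscle's voltage response, so where could potentiation go missing?

Halved miniatures sit near the noise, and losing the smallest would inflate their mean and depress calculated quantal content. But GluRIIA alone has equally small events and still shows its doubling. Nonlinear summation doesn't explain it either, since it compresses large responses and the combination's are the smallest. General damage from losing muscle Rab11 seems an unlikely cause, given normal transmission with knockdown alone, and the unchanged miniature deficit says the receptor defect persists.

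The bath is harder to dismiss. With 0.3 mM calcium against 10 mM magnesium, I'm near the foot of a very steep release curve, sampling mostly the vesicles best coupled to calcium channels. The larva lives at several times that calcium. Potentiation involves both greater influx and a larger releasable pool, and if knockdown disturbed only part of that response, the added vesicles could stay silent in my saline yet release perfectly well in the animal. Both hairpins would give the same misleading answer, however many junctions I recorded. We would then sequence two sets of neurons that had both been triggered, and the shared homeostatic transcripts would cancel out.

I can't call that the likeliest outcome, but it is plausible enough to justify slipping a month. I'll schedule two-electrode voltage clamp at 1.5 mM calcium on the same genotypes, clamping because voltage responses would flatten there, and leave the core unbooked meanwhile. If compensation reappears, Rab11 knockdown is out as our comparator. If GluRIIA compensates and both combinations still fail, I'll take the next slot, describing the comparator as blocked, since release alone cannot prove the signal was never sent.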